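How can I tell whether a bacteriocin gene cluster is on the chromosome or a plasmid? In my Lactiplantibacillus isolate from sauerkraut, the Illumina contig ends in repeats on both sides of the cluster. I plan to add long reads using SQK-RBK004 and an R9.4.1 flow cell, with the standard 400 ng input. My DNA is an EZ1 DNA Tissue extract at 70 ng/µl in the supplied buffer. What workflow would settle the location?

You need a closed assembly, so change your library input first. Reaching 400 ng takes 5.7 µl of your extract, and EZ1 buffer reportedly inhibits rapid preparation above 2 µl. A weak library could leave too few reads spanning those repeats.

Mix 2 µl of extract with 5.5 µl of nuclease-free water. The resulting 140 ng can close a chromosome without cleanup. The limit is unconfirmed, so test larger volumes and a bead-cleaned aliquot on spare barcodes if unsure. Aim for at least 50×, assemble with Flye, and see which circular contig carries the cluster.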